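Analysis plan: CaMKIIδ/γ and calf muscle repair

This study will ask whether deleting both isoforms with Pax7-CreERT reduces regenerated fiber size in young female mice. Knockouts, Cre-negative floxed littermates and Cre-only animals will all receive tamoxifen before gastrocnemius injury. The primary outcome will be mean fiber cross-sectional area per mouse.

Protein loss will be verified before the injury schedule is fixed, since CaMKII can remain in quiescent satellite cells three months after induction. We will assay recombination and protein in freshly sorted cells from paired uninjured and regenerated legs, correcting poor deletion or purity first. Normal repair without demonstrated depletion will be considered inconclusive, and smaller fibers will not be attributed solely to satellite cells. If protein falls only after regeneration despite efficient recombination, we will pilot two injuries, eight weeks apart, against one, measuring area 14 days after the last.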